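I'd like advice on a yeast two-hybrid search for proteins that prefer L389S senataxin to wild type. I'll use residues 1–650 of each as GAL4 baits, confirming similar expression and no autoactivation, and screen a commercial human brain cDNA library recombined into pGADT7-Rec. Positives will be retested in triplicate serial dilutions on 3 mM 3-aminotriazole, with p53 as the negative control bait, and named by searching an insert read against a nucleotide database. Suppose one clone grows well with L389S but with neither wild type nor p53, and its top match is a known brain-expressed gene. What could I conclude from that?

The selection step comes first. Aminotriazole inhibits His3 and so creates a growth threshold, which can turn a modest affinity difference into an apparently absolute one. With similar bait expression, no autoactivation and a negative p53 control, the preference is credible, although weak wild-type binding remains possible.

Library construction could also join unrelated cDNAs, making the read identify the wrong fragment. Such chimeras are usually a small minority, and sequencing the whole insert would expose one, so this is a lesser concern.

The vector does something more consequential. Besides carrying the cDNA, it supplies a start codon and reading frame, translating whatever follows the activation domain. Only about one in three correctly oriented coding fragments is in frame, and many inserts begin in untranslated regions, derive from noncoding RNA or are occasionally reversed. These yield artificial peptides, which can bind specifically, perhaps to a surface exposed by L389S, and pass every planned retest. A nucleotide search names the same gene regardless of frame or strand, and brain expression is expected of almost anything in this library. Since such inserts outnumber authentic fusions, an artificial peptide is a leading explanation.

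The supported conclusion is only that this clone's fusion product prefers L389S in yeast. The named gene's protein may never have been made. The insert should be read across the activation-domain junction, translated in that frame to the first stop, and compared with the annotated protein. Only a match, followed by retesting the authentic protein and an independent binding assay, would support naming it as a mutant-preferring partner.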